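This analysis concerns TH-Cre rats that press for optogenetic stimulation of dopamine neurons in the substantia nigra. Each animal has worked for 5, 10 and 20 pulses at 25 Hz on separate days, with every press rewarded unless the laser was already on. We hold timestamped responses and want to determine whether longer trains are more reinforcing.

The lever re-arms instantly, so pressing speed may cap all three rates and hide differences. We will add a 1 s lockout from train offset, bracket it with 0, 3 and 10 s, and test the within-rat train-by-lockout interaction on square-root press counts. That starting value rests on limited mouse VTA evidence, and labs disagree: mice can falter at 3 s, while rats can persist at 20 s. We will therefore pilot, lengthening waits if everything stays high. We will also try ratios of 5–10, which risk collapsing responding but can distinguish frequencies in rats. Their value for durations is uncertain.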